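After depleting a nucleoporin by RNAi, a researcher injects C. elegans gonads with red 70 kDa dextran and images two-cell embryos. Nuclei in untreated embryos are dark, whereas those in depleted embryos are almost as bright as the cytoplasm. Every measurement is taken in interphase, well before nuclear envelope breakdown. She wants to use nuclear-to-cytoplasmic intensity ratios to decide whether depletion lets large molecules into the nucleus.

Question 1: When does dextran make a poor reference in worm embryos?

Answer: After envelope breakdown, it concentrates in the spindle region, so using it as a denominator understates protein enrichment. Polyethylene glycol is the better starting point for that measurement.

Question 2: Does that concern apply to her images?

Answer: No. She is measuring exclusion from interphase nuclei, for which dextran is a standard, suitable probe.

Question 3: How should she proceed?

Answer: She should keep the dextran, subtract background, and compare nuclear-to-cytoplasmic ratios between stage-matched groups. Higher ratios after depletion indicate a defective permeability barrier.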